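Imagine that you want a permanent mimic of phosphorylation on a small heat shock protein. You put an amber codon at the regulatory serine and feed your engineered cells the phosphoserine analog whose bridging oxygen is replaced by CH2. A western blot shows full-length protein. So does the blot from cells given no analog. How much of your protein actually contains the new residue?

Such blots arise because an amber codon can be read in several ways. It can receive the analog, glutamine, or phosphoserine that may later lose its phosphate. All give full-length protein, so we separate them with Phos-tag.

Now, the phosphonate's higher second pKa tempts you to predict weak binding, an intermediate band and a long run. Yet the analog can travel far more slowly than both phosphoserine and serine. Wait for those two to separate, and its band may spread until you undercount it.

So stop early, and let them run together. Try an 8% gel at 25 mA for 100 to 120 minutes, with both cultures beside serine, phosphoserine and analog standards made in E. coli. Blot the entire resolving gel. Find the high band that matches the analog standard and requires analog feeding, then divide its intensity by the sum of the upper and lower bands.

The evidence for this order is narrow and the mechanism is unknown, so let your standards settle the spacing, and confirm the residue by tandem mass spectrometry.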